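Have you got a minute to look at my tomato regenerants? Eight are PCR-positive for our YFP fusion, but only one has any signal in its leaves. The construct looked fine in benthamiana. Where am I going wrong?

You may not be doing anything wrong. My best bet is low expression or silencing, since benthamiana infiltration gives far more protein than most stable insertions. Next come a fusion that is degraded or hard to see in mature leaves, then misleading PCR from residual Agrobacterium, chimeras or truncated inserts. If regeneration was unusually poor, the fusion may also be harmful, leaving you mostly weak expressers.

First, put root tips and very young leaves on a confocal beside wild type and your positive plant. Excite at 514 nm and collect at about 520 to 550 nm. Roots often reveal signal that leaves hide.

Then run RT-qPCR on all eight, with DNase treatment and a no-RT control. If transcript is scarce, test the DNA for the complete cassette and an Agrobacterium vir gene. An intact cassette without bacteria points to silencing or insertion position, so screen more events. If transcript is plentiful, run an anti-GFP western. A full-length band suggests a detection or folding problem, while no band suggests turnover. Moving the tag to the other end can help with folding or stability.

Keep seed from the bright plant and any faint ones, and check that the bright one makes intact fusion rather than free YFP. If you retransform, aim for 20 events with a ubiquitin promoter, or an inducible one if you suspect toxicity.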